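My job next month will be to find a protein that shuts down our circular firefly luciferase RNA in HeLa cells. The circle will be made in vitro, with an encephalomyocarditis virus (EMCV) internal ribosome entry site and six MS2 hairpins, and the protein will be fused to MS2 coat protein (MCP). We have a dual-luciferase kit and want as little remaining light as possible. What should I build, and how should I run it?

The candidate list matters most. My instinct is to cross off deadenylation and decapping factors, since a circle has no tail or cap. That would throw away CNOT7 and DCP1A, either of which cuts output from this kind of circle by over 90% when tethered in cultured human cells. I'll include both, along with the known circle-decay factor YTHDF2. Flag-MCP will be my baseline. Inactive CNOT7 (D40A) cannot do that job, because it still represses.

1. I'll transcribe the firefly RNA with and without hairpins, plus a hairpin-free Renilla reference with the same EMCV entry site, and circularize them with permuted group I introns.
2. I'll heat 20 µg of each RNA in 86 µl water at 65 °C for 3 minutes and chill it. I'll digest it in reaction buffer with 20 U RNase R for 15 minutes at 37 °C, add 10 U for another 15 minutes, and purify it.
3. I'll make all four fusions as capped, tailed mRNAs containing 5-methylcytidine and pseudouridine.
4. I'll seed 20,000 cells per well in a 96-well plate. After 24 hours, each well gets 75 ng effector, 12.5 ng target and 12.5 ng reference.
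5. I'll read the plate 48 hours later. Remaining output is each firefly/Renilla ratio divided by the mean Flag-MCP ratio for the same target.

I also need to look at the raw counts. If hairpin-free output falls too, I'll lower the dose and check toxicity. If nothing represses, I'll check fusion expression and hairpin placement. I'll describe any drop as repression, and call it degradation only if RT-qPCR across the circle's junction shows a fall.

The protein I hand over will be the strongest hairpin-dependent repressor. I'll start cloning CNOT7-MCP and DCP1A-MCP first.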